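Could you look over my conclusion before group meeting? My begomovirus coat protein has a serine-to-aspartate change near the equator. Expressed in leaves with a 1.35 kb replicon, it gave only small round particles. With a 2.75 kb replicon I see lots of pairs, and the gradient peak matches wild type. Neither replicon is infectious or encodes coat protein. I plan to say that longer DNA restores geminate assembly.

Say "paired particles" until you have examined where the lobes meet. Genome-length DNA lets even an interface-defective protein form plentiful doubles, meaning adjacent isometric shells with ordinary buoyant density. Neither observation therefore shows rescue.

Shuffle your images with those of identically prepared wild type and hide the labels. Accept as geminate only pairs divided by a straight line from edge to edge. Two rounded contours without that line make a double. Compare geminates/(geminates + doubles) between samples. If straight junctions appear only in the control, your mutant's interface is still defective.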